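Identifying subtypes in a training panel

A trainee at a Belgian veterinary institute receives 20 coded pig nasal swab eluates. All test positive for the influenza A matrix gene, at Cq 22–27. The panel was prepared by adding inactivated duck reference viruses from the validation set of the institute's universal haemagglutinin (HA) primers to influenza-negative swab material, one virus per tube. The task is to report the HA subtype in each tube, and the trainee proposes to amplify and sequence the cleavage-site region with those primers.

The proposal is sound. Universal HA primers become unreliable when samples contain lineages that they fit poorly. This is a concern in naturally infected European pigs, where a pair validated mainly on avian viruses can miss most swabs, including strong ones, and a pool of one pair per swine lineage is preferable. Here, however, the pigs supplied only the background material. The templates are duck viruses that these very primers are known to amplify, so the ordinary procedure applies.

First, extract RNA by the institute's usual method, carrying a blank through alongside the panel. Extracts left from matrix screening can be used if they have been stored properly.

Second, set up the universal HA RT-PCR with its validated primer concentrations and cycling programme. Add a known positive RNA and a water control. Keep reaction assembly apart from amplified material, since carry-over could give a convincing sequence of the wrong subtype.

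Third, examine the products on an agarose gel. Accept the run if the positive control gives a band of the expected size and both negative controls are clear. At these Cq values, all or nearly all tubes should amplify, provided that they lie within the assay's validated sensitivity.

Fourth, purify each product and sequence it in both directions. Trim away primer sequence and poor-quality ends, then assemble a consensus.

Fifth, compare each consensus with reference HA sequences, record the subtype and have the supervisor check it against the panel key. The short fragment is adequate for subtyping, although it would not support fine clade assignment.

If a tube fails, look for a pipetting error, degraded RNA or inhibition by the swab material. Repeat it with a fresh extract, both neat and diluted. Because primer compatibility is already established for every virus present, there is no reason to redesign the assay.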